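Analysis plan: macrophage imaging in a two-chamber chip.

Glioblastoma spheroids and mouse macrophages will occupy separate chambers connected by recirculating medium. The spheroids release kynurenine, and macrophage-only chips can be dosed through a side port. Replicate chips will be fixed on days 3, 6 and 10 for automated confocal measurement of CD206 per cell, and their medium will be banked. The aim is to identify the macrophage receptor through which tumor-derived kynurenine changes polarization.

Ten days of recirculation lets the two cell types share a metabolic pathway. Tumor cells supply kynurenine, and macrophages can finish converting it to quinolinate. Correlating CD206 with kynurenine therefore cannot establish signaling through its known target, the aryl hydrocarbon receptor.

The primary analysis will use macrophage-only chips containing wild-type or kynureninase-knockout cells, each given vehicle, 20 µM kynurenine or 20 µM quinolinate. Within each genotype, we will subtract vehicle intensity from treated intensity, using independent macrophage preparations as replicates.

We will infer mediation if knockout reduces the day-10 kynurenine effect, spares the quinolinate effect and lowers quinolinate production as measured by mass spectrometry. An earlier quinolinate response will count as support. Spheroid-conditioned medium will be tested on both genotypes to connect this result to the tumor.

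Receptor analysis will follow. Our leading hypothesis is that quinolinate activates NMDA receptors, causing Foxo1 loss and PPARγ derepression. Because that assignment depends largely on drugs, we will include receptor knockdown. A kynurenine effect that survives verified knockout will redirect us toward direct signaling or another metabolic branch.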